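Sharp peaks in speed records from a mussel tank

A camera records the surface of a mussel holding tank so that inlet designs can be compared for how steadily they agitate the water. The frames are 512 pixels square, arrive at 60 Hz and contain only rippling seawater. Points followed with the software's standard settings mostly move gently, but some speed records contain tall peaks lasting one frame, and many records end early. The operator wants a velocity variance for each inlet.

Likely cause: The tracker has probably switched from one ripple to a similar one. In Kanade-Lucas-Tomasi tracking, a 31-pixel window may hold too little stable detail to prevent this, while three pyramid levels make faraway matches reachable. Each switch inflates the variance. Replay a peak with the track drawn on the image to see whether the point jumps.

Fix: Increase the window to 129 × 129 pixels and select one pyramid level, accepting a slower run. The match then depends on a whole group of ripples near the previous position. A smaller window would make it more ambiguous.

Set the maximum forward-backward error to 8 pixels as well. Tightening it to a fraction of a pixel to suppress peaks can cost you most trajectories, because deforming ripples seldom track back exactly.

Verification: The benefit has not been quantified, so compare peaks and track survival at widths of 31, 65 and 129 pixels. Restore a pyramid level only if real motion outruns the tracker. The final variance describes smoothed image motion and tends to run low because failed tracks are excluded.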